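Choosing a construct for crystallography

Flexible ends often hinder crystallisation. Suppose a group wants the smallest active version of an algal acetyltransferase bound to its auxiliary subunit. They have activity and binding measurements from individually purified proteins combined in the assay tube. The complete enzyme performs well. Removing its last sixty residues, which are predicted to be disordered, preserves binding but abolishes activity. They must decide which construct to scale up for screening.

Keeping those residues on this evidence could commit the group to months of screening a needlessly flexible protein. The auxiliary subunit may protect the enzyme from aggregation, and the trimmed version may need that protection as it is synthesised. Successful mixing with complete enzyme cannot test this, and binding does not prove a working fold.

The deciding experiment is to co-express each candidate truncation with the subunit, alongside full length. Isolate the complexes through an N-terminal enzyme tag, discard aggregates on gel filtration, and quantify both chains. Assay equal amounts of enzyme, adding subunit until rates plateau, with subunit-only and co-expressed dead-enzyme controls. Repeat the mixing assay in parallel, and normalise each route to its own full-length sample.

If the trimmed complex now works, check its substrate kinetics and scale it up by co-expression. If it is unaggregated yet inactive by both routes, choose a longer construct. How often rescue occurs is unknown, and it may be partial, so let the measured activity guide the choice.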